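Can several methods agree on the wrong answer? Consider identifying lake bacteria from a gene sequence. If the reference sequences are slightly misaligned, different tree-building programs can all choose the wrong genus, because each inherits the error. Changing methods tests nothing that lies upstream of them.

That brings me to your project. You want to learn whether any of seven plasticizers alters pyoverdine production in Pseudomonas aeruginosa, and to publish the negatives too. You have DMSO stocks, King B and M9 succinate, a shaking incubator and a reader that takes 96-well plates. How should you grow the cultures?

Convenience will tempt you to vary the medium while keeping one container, and any distortion from that fixed choice would enter every result. Your media would be the programs, and the plate their alignment. Wells may restrict production, plausibly through oxygen shortage, leaving you to declare real inhibitors inactive. An alignment can be corrected, but neither vessel gives the one true answer, so you need a comparison.

A pyoverdine negative in plates can hold in two media and still become a large reduction in flasks. Grow 5 mL cultures in 50 mL Erlenmeyers at about 180 rpm alongside matched plates. Test all seven at the highest screened dose permitting normal growth, with three biological replicates. Divide pigment signal by density, compare with each format's own solvent controls, and report both formats if they disagree.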